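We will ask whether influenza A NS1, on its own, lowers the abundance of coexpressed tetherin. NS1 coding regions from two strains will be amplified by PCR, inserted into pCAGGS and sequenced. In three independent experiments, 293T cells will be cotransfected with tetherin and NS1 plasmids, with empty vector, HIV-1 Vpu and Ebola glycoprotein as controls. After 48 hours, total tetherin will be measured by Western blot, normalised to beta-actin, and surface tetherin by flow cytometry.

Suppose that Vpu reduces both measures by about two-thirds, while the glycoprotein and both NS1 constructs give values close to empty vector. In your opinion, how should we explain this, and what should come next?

I first wonder whether enough NS1 is made. Sequencing cannot show that, and the coding region retains splice sites that can divert some transcript. Some NS1 variants also suppress polymerase II expression, including their own. Still, pCAGGS in 293T cells normally yields ample NS1, so both constructs failing is unlikely. General suppression would also tend to lower tetherin, which is not seen.

Could handling conceal a loss? Transfection reagent and plasmid DNA can provoke interferon, but 293T cells respond weakly to DNA and the tetherin is plasmid-driven. Trypsin could clip surface tetherin, detergent could leave some raft-associated protein behind, and actin includes untransfected cells. These affect all samples similarly, however, and Vpu's two-thirds reduction shows that both assays can detect a loss. The glycoprotein result also fits, since it counteracts tetherin without removing it.

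I would conclude that these two NS1 proteins, on their own, do not appreciably lower total or surface tetherin in this system. Next I would confirm NS1 in the same lysates, with an interferon reporter assay for activity. I would then test particle release, since antagonism need not change abundance, and compare endogenous tetherin after wild-type and NS1-deficient infection, where NS1 could limit its induction.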